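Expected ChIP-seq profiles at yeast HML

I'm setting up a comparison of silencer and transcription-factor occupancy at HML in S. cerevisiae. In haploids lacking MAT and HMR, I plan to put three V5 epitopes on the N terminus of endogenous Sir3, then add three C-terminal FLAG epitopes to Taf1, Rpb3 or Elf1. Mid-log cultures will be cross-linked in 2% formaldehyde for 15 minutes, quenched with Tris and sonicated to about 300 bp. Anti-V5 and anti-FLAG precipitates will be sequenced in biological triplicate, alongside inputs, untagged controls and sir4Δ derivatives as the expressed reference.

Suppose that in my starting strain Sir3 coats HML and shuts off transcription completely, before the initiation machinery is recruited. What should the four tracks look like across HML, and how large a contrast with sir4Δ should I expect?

If I imagine this giving a misleading result, I see clean untagged controls, good inputs and strong FLAG signals in sir4Δ, yet polymerase also sitting on supposedly silent HML. I might conclude that silencing acts after recruitment. What those controls cannot tell me is whether the tagged strain is still as silent as its parent.

The C-terminal FLAG tags worry me little. Such tags are usually tolerated, and Taf1 and Rpb3 are essential, so serious damage would show in growth. The Sir3 tag is different. Sir3 normally loses its initiator methionine and is acetylated on Ala2 by NatA. That acetylated terminus stabilises the BAH domain's contact with the nucleosome, which Sir3 needs for spreading and silencing. An N-terminal 3×V5 removes that terminus, and HML is particularly sensitive to loss of this acetylation. The cells would still grow well, and Sir3 could still reach the silencers through its other partners, giving reassuring V5 peaks. I therefore think substantial derepression is likely, although its extent needs measuring.

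As designed, I expect Sir3 to be concentrated near the E and I silencers, with weak coverage between them. Taf1 should appear at the divergent α1/α2 promoter, and Rpb3 and Elf1 over the transcribed regions. In sir4Δ, Sir3 should fall to background, but the three FLAG tracks would rise only modestly, perhaps hardly at all, because the tag has already weakened silencing.

I would move V5 to the Sir3 C terminus and compare α1 and α2 RNA with the untagged parent and sir4Δ before sequencing. Mating gives another quick check, since this background mates as a when HML is silent and as α when it is expressed. With a functional tag, I would expect broad Sir3 coverage and all three FLAG tracks at background, rising in sir4Δ by very roughly severalfold to tenfold, with Taf1 probably the weakest.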